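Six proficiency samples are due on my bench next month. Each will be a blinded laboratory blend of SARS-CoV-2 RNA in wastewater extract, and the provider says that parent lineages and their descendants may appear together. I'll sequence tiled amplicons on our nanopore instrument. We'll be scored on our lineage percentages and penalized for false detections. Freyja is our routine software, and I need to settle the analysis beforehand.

The scoring hits both of Freyja's weak points. Its root barcodes put abundance on the wrong neighbor, sometimes dropping a plentiful parent, and it lists minor lineages that aren't in the tube. Running the flow cell longer won't cure that.

On nanopore reads from laboratory mixtures, I can expect WEPP to have about a third of the error. The two tools track clinical proportions about equally well for monthly nanopore averages of hospital wastewater, but I'm being graded on individual blends.

Above all, I need a complete, current mutation-annotated tree with lineage labels, since I can't detect a lineage it omits. I'll mask bases below Phred 20 and skip the 0.5% allele mask, which is meant for Illumina. WEPP will place my reads, choose candidate haplotypes and fit their proportions. It will then merge haplotypes under 0.5% into their nearest candidates, pull in neighbors and refit until stable, stopping by round ten.

I'll run all six that way and submit the final haplotype proportions summed by lineage.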